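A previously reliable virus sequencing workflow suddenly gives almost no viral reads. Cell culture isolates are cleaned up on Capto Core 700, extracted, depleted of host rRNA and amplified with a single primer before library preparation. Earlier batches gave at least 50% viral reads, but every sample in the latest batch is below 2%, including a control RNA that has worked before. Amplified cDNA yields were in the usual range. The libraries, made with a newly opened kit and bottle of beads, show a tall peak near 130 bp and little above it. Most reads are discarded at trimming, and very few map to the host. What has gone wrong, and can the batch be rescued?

The 130 bp peak is almost certainly adapter dimer, so library preparation has failed, and the batch should be rescuable from leftover amplified cDNA. Dimers are discarded at trimming, whereas failed cleanup or depletion would give abundant host reads. The failed control also points to a shared step.

There are three causes worth considering, likeliest first:

- The cDNA was lost at a bead cleanup, leaving adapters to ligate to each other. Poorly mixed or previously frozen beads, a wrong ratio or weak ethanol can do this. Use a proven bottle, fully resuspended at room temperature, and fresh 80% ethanol.
- The new kit failed at fragmentation, end repair or A-tailing, or its adapter was used too concentrated. Check for changed instructions, match the adapter dilution to the input, and try another lot.
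- The cDNA was mostly short primer artefact, which can give a normal yield. This is less likely, but would mean repeating amplification from RNA with fresh reagents.

To separate these, first run the cDNA on a gel or TapeStation, expecting a smear from a few hundred bases upwards. Then clean equal aliquots of it, or of a 100 bp ladder, with the new and proven beads at your usual ratio, and compare recovery by Qubit and size. Poor recovery with only the new bottle implicates the beads. If both perform well, prepare the control with the new kit and a proven lot side by side, measuring DNA after each cleanup.

Once the control gives a good library, remake the rest, keeping half of each cDNA in reserve. Look for a broad peak around 300 to 600 bp, and remove residual dimer with a 0.8x cleanup before pooling, because it clusters preferentially.

If no cDNA remains, go back to the stored RNA. Cleaning and reamplifying the existing libraries is a last resort, since so little insert remains that coverage would probably be patchy.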